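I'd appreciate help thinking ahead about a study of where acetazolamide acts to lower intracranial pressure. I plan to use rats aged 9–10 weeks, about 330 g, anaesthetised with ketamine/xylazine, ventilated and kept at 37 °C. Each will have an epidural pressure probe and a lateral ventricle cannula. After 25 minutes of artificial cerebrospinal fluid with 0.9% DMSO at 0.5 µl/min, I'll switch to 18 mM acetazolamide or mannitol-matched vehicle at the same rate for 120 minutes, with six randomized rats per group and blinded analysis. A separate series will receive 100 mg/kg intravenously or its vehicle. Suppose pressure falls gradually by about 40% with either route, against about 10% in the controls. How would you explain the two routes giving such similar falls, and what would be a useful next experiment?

The amounts delivered are a useful starting point. Your ventricular infusion supplies 60 µl of 18 mM drug, which is about 1.1 µmol, 0.24 mg or 0.7 mg/kg. That is roughly 140 times less than the intravenous dose. Yet with CSF forming at roughly 2 µl/min, ventricular concentrations could reach a few millimolar, far above what carbonic anhydrase inhibition requires.

Could the infused drug escape and act through blood gases or blood pressure? Some will reach the circulation as CSF drains, but it would need to reproduce nearly the whole effect of 100 mg/kg. A dose below 1 mg/kg, delivered over two hours and largely taken up by red cells, is unlikely to do that. It might have a small renal effect, but carbonic anhydrase is in such excess that major effects need nearly complete inhibition. Controlled ventilation also prevents changes in respiratory drive from lowering CO₂. Anaesthesia, infusion volume and drift are shared with your controls, leaving about 30 percentage points attributable to the drug.

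The likeliest explanation is that both routes reach the choroid plexus, one from the CSF and the other from the blood, and inhibit its carbonic anhydrase almost maximally. The falls are similar because both reach the same ceiling: only part of CSF secretion depends on this enzyme, and venous pressure sets a floor under intracranial pressure. This supports a direct intracranial action, although pressure alone doesn't identify the tissue.

Next, I would measure CSF production by ventriculo-cisternal perfusion with a labelled dextran, after each route and both together, recording arterial pressure and blood gases. I would expect similar reductions in secretion and little extra effect from the combination. An arm receiving 0.7 mg/kg intravenously over 120 minutes would complete the localization argument, and should look much like vehicle.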